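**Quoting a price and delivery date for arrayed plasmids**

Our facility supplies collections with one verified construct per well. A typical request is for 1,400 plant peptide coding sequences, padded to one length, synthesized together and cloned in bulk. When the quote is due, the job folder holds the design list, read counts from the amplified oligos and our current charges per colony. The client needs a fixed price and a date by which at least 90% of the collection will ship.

1. **Keep the quote provisional.** Cost depends on recovery, and amplicon counts give only a best case because cloning can deplete many designs. Initially allow for remaking half. This allowance rests on limited evidence, so measure each job.

2. **Obtain far more independent transformants than planned picks, with brief outgrowth.** Sibling cells add no diversity.

3. **Sequence plasmids scraped from representative plates, using minimal amplification.** Include many more colonies than you will pick, and reserve sister plates. This measures the population that will fill the order.

4. **Sequence a few dozen clones individually.** They establish the pure, readable fraction u and the perfect fraction q, although they cannot establish coverage.

5. **Calculate the yield of N picks.** Average 1 − (1 − u·p·q)^N across every ordered design, where p is its share of the scrape. Enter absent designs as zeros, since omitting them inflates the yield.

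6. **Price and schedule a second, smaller synthesis if yield levels off below 90%.** Further picking would mostly buy duplicates.

7. **Track new perfect designs by batch.** Revise the schedule if they lag, and stop picking once finding one costs more than remaking it.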